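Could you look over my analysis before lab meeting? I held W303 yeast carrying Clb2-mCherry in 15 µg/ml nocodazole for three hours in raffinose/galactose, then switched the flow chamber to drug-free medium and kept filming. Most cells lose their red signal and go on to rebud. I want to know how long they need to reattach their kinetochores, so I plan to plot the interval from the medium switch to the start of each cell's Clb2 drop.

That interval measures time to APC/C activation. Even after washout, expect over half of the cells that fully degrade Clb2 to slip, starting while Mad2 still marks kinetochores. Rebudding does not exclude this.

Label your plot "onset of Clb2 degradation", noting that attachment is unknown and slippage may predominate. Then refilm from G1 with Mad2-GFP added. Deconvolve and maximum-project the Mad2 stacks, apply a Laplacian-of-Gaussian filter, and take each cell's maximum. Count a cell as having satisfied the checkpoint only if, at degradation onset, this value is below 1.1 times the highest G1 value.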